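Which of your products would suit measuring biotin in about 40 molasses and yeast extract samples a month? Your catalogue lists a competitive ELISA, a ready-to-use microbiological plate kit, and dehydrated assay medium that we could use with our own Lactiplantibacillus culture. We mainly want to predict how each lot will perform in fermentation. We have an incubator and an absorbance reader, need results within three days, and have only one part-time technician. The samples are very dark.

I'd choose the ready-to-use microbiological plate kit. It measures biotin that supports growth, which is closest to your question, and needs no culture maintenance. Incubation typically takes about two days at 37 °C, so it fits your deadline. Allow roughly two to three plates a month for standards and two dilutions in duplicate.

The assay is sensitive enough that dilution usually removes most of the colour. Sterile-filter the extracts, check their background absorbance at the working dilution, and spike a few of each sample type with biotin, aiming for 80 to 120% recovery. Disagreement between dilutions suggests interference, so dilute further.

The ELISA is better if you need same-day results, but it can respond to inactive biotin analogues. Dehydrated medium is cheaper per test, but the culture upkeep and scrupulously clean glassware would be a burden for one part-time technician.

Your production organism may use forms that Lactiplantibacillus misses, as baker's yeast does with desthiobiotin. Start with one kit and test retained lots that fermented well and badly before setting acceptance limits. Use water extracts, since hydrolysis releases bound biotin that your organism may never see, and freeze aliquots of one good lot as a control for every run.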